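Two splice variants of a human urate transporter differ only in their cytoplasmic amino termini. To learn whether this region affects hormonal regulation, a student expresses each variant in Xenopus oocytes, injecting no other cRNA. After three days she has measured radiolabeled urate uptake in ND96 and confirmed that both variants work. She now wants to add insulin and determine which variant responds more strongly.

She should perform both insulin treatment and uptake in K⁺-free medium: 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, pH 7.4. Responses through the oocyte's own receptor are potentiated without K⁺, and even ND96's 2 mM can hide severalfold stimulation or reverse the variants' order. ND96 should run alongside, with untreated and water-injected controls in each buffer. Because K⁺ removal can shift baselines unequally, she should compare both S/B and S − B, where S and B are background-subtracted stimulated and basal uptake. Neither establishes the ranking in vivo.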